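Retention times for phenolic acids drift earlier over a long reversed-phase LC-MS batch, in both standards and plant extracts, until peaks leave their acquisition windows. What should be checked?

Check column equilibration and mobile phase pH first. Phenolic acids elute earlier as they ionize, so lost acidity matters. Prepare fresh 0.1% formic acid, cap the bottles, and allow ten column volumes between gradients.

If fresh solvent doesn't restore a standard's retention, suspect matrix buildup, which affects standards too. Replace the guard, flush with strong solvent, and add a 95% organic wash to each run. If you start near 100% water, ordinary C18 can dewet, so rewet it and start at 3 to 5% organic.

Check the temperature and pressure logs too, since warming lowers both retention and pressure. Persistent loss after washing suggests a worn column.

Meanwhile, widen the windows, run a standard every ten injections, and reinject samples with clipped peaks.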